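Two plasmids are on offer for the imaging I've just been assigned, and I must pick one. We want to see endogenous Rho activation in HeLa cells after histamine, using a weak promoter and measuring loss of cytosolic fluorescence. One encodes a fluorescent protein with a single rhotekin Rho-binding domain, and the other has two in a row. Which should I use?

Duplicating a domain buys tighter binding, but if the domain also clings slightly to membranes, the pair may lodge there unprompted and spoil the baseline. That is the suspected reason why two adjoining WASp CRIB domains put a Cdc42 sensor at the edge of resting cells. Such behaviour here would probably make me underestimate the histamine response.

It depends on the domain, however, and mine comes from rhotekin, for which repetition is an established way to improve relocation. The WASp problem gives me no reason to redesign it or accept a weaker probe.

I'll use the two-copy plasmid, record a baseline, add histamine and measure background-corrected cytosolic depletion as planned.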